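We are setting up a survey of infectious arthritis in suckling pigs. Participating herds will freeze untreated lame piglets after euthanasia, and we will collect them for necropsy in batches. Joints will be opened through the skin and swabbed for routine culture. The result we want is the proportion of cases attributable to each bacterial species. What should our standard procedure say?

A simple tally of isolates would blame skin residents for too much arthritis and miss pathogens buried in mixed growth. That holds even if you sear each site, because short flaming does not reliably sterilize hairy, folded skin. With flame alone, most cultures may be mixed. Using 70% alcohol first can bring that down to something like a third, so your procedure needs both the alcohol and a way to judge the remainder.

1. Carcasses are thawed cold, and joints are sampled while the body cavities are intact.
2. The two most severely affected joints are selected, along with a normal-looking opposite joint wherever one exists. That control is taken first.
3. The skin is freed of dirt and disinfected with 70% alcohol.
4. The alcohol is left to evaporate, and containers and wipes are moved to a safe distance.
5. The area is flamed with a Bunsen burner for 2–4 seconds.
6. Each joint is entered with its own sterile blade.
7. The synovial membrane is swabbed without contact with the incision margins. Swabs leave in Amies medium on the day of sampling.
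8. The joint is laid open and its lesions are documented.

Report every species as a proportion of affected joints beside its proportion of controls. Do not be surprised if half or more of the controls grow something. Some will be truly infected, as lame piglets often have several joints involved. The strongest grounds for attribution are lesions together with moderate or profuse pure growth of a known pathogen. Uncertain cases should go to histology.

The benefit of alcohol is not firmly quantified, so audit every batch. The mixed-culture rate is mixed cultures divided by joints sampled. Keep separate rates for affected joints, controls and each anatomical site, watching fetlocks and toes especially. If rates remain high, consider collecting joint fluid by needle under sedation.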